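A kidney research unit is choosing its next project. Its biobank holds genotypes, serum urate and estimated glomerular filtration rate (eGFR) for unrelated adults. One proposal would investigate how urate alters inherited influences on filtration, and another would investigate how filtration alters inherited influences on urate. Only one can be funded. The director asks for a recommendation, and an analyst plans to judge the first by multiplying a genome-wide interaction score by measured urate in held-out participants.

**1. Why could this plan fund the wrong project?**

If filtration modifies genetic effects on urate, measured urate contains g×eGFR, with g a genetic value. The interaction score learns g, so the product contains roughly g²×eGFR and predicts eGFR automatically. This bias survives replication and robust standard errors.

**2. Which analysis should inform the recommendation?**

Use discovery data to train additive and urate-interaction scores for eGFR, plus an additive urate score. Standardize them in the held-out participants, check that the urate score predicts urate, and test the product in:

eGFR ~ S_add + measured urate + S_int + S_int×S_urate + covariates.

The urate score is free of g×eGFR. Then reverse the traits, redo both scans, and correct for two tests.

**3. What should the director be told?**

Favor a proposal if only its direction is significant and the other test had reasonable power. Check this by simulation on the biobank's genotypes, since the substitution costs power and is itself supported mainly by simulations. Two significant tests may justify either project. No result here establishes that lowering urate would protect kidneys.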